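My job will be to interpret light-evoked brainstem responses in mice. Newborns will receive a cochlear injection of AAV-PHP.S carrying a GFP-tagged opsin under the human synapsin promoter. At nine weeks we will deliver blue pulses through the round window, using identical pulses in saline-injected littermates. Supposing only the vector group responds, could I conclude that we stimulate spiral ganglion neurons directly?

Heating or sound from the pulses is the obvious worry, but either would affect the saline group too.

What bothers me more is that the promoter alone tells us where the effect starts. A genetic switch is only known to be selective among the cells examined, and overlooked ones can produce the phenotype. One mouse line used to delete genes in glia also acts in a few skin vessel cells, which, with certain deletions, give rise to cancers.

For us, light-sensitive inner hair cells could excite the nerve through their synapses, and I would wrongly call that direct stimulation.

The synapsin promoter lets AAV-PHP.S label most inner hair cells in neonatally injected gerbils, so I must suspect it in mice. I'll cut 220 µm sections perpendicular to the modiolus, showing hair cell rows beside their neurons, and count GFP in both with calretinin and parvalbumin co-stains. If hair cells are positive, my conclusion must wait for a comparison of thresholds, amplitudes and latencies with ears whose hair cells have been ablated.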